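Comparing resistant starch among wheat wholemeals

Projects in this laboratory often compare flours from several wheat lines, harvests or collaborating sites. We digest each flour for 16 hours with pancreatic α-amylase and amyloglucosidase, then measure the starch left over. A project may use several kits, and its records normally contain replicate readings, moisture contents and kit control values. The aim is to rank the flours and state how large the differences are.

A table assembled straight from those records could credit the wheat with a difference caused by the enzyme. Changing only the α-amylase lot can double a wholemeal result, with kit controls and purified starch practically unmoved. A twofold gap across lots therefore cannot even establish which flour is higher.

1. Log the α-amylase lot and set aside enough for the project. Labelled activity does not predict its behaviour on wholemeal, so values from unidentified lots are not directly comparable.
2. Run identically milled flours side by side on that lot, with three or more biological replicates, and report on dry weight. This keeps milling, moisture and reagent changes out of the comparison.
3. Add stored normal and high-amylose reference wholemeals to every run. They can reveal shifts that the kit controls miss.
4. Confirm every fold difference with a second lot. Flours respond unequally, so a clear advantage on one lot can almost vanish on another. Where lots conflict, present both and conclude only what they share.
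5. Before changing lots, overlap them on identical flours for several runs with all other reagents fixed, which isolates the enzyme's effect. Calculate ln(new/old) for each flour in each run. Exponentiate each flour's mean and its confidence limits to obtain its lot factor and interval.
6. Allow a shared correction only when those factors agree, since it would otherwise distort the comparison. When they disagree or the old lot has run out, remeasure retained samples together.
7. Investigate discrepancies by testing starch purified from the same grain with both lots. If only the wholemeal shifts, the flour matrix is implicated, although the mechanism is unproven. Never substitute the starch value, because it describes a different material.

These precautions rest on limited evidence. It does not show how often lots differ, how far they can differ or which is accurate, and it does not cover white flour, other cereals or cooked foods. Very large contrasts, such as high-amylose against normal wheat, are likely to keep their direction.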